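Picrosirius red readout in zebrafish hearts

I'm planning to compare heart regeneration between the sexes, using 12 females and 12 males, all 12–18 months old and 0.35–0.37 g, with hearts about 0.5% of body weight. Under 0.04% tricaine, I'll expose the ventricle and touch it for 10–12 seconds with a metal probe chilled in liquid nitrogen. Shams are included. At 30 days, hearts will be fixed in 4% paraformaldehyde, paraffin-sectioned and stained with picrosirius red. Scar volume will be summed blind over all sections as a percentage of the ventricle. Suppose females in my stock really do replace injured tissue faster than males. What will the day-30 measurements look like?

Picrosirius red reports collagen, so your percentage reflects how much scar was laid down and how much has since been replaced. An early, fibrin-rich wound could look misleadingly small, but by day 30 collagen is well established. Cryoinjury scars usually take roughly two months or more to clear, so both sexes are unlikely to have reached zero. Valves and the bulbus also stain, but they are anatomically distinct, and your shams show the normal background.

The other way to get smaller female scars without faster regeneration is a smaller starting injury relative to the ventricle. That would need a systematic difference in heart size or freezing. Your body weights span only about 6%, the hearts are a similar fraction of body weight, and the probe procedure is the same. I would expect freezing variation to add scatter, with little bias between sexes. If regeneration rates were equal, the two groups should largely overlap.

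Given faster replacement in females, expect a lower mean scar percentage in females at day 30, with smaller collagen patches and more restored muscle. Males should retain larger scars, and shams should show almost none. Individual values will probably overlap, but the design should show the difference in the right direction.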